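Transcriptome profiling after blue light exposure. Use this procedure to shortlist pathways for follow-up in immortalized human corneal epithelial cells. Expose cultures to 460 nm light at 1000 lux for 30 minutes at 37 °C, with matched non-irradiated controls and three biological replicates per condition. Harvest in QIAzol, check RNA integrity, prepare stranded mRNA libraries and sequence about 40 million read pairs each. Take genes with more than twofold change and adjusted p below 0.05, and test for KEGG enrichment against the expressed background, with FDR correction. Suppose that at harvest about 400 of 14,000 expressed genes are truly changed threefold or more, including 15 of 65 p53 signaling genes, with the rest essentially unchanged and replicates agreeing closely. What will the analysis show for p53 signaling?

The analysis will show strong, significant enrichment of p53 signaling. About 2.9% of expressed genes change, so chance would put roughly two of the pathway's 65 genes on the list. Finding 15 is about eightfold enrichment, with a rough p value below one in a billion, which easily survives correction across a few hundred KEGG pathways.

Cutoffs can shape enrichment when many genes lie near them. Here, responders change at least threefold, the rest barely move, and close replicates at this depth should separate them cleanly. Any reasonable threshold would recover nearly the same list. Shortlist p53 signaling, and use the identities and directions of those 15 genes to plan the follow-up.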